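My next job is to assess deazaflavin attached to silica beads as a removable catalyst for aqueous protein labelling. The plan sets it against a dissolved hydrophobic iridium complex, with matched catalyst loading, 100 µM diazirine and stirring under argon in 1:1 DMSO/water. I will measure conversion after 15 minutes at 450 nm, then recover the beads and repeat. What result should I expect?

These are very different materials, and they get just one set of conditions between them. Each score will partly reflect how well those conditions happen to suit it. Yeast extracts teach that much: one fuel for protein synthesis wins after desalting, while its rival can win in crude extract, probably because it depends on small molecules that desalting takes away.

Here the condition is the solvent, which suits iridium. I know that free deazaflavin, when illuminated, makes dimethyl sulfone from DMSO and thereby shortens its own life. I don't know how tethering affects that, but I suspect that the beads will trail and then worsen on reuse. I could easily blame the attachment chemistry and write off a useful material.

I'll therefore run fresh beads in PBS at pH 7.4 as well, adding 10 µL of 10 mM diazirine stock per millilitre, so that the only DMSO is 1% carryover. Both sets get 10 minutes of argon and readings at 1, 2, 5 and 15 minutes. I'll check the supernatants for sulfone near 3.1 ppm by ¹H NMR. If solvent is responsible, the PBS beads should convert faster and last longer. Their results will decide whether we continue.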